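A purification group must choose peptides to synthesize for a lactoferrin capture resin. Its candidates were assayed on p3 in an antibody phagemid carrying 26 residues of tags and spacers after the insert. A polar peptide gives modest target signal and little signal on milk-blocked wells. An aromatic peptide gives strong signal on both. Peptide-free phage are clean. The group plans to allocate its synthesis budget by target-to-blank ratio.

1. Can these ratios decide the purchase? They cannot yet, because the aromatic peptide's background may depend on its long tagged linker, which the resin will lack.

2. Does the clean control exclude that possibility? No, it never tests peptide and linker together.

3. What should precede the order? Display both candidates on three-alanine spacers. Titrate long and short versions, plus both empty vectors, on lactoferrin and milk at equal virion concentrations. Keep the aromatic candidate if only its background falls. Evidence for such rescue is slim, so verify selectivity on resin.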